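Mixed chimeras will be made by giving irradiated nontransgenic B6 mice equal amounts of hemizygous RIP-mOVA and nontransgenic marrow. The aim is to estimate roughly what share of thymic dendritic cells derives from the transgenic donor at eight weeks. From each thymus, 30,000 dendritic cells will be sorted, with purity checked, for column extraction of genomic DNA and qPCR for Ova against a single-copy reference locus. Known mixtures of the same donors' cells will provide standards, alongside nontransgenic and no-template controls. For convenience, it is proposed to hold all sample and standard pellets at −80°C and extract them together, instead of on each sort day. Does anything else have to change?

The signal starts as a transgene in the genome of one donor's marrow. Every dendritic cell descended from that marrow carries it, whether or not the insulin promoter is active. Host cells that survive irradiation lack it, so they correctly count towards the share that did not come from the transgenic donor.

Could Ova reach the wrong cells inside the thymus? Dendritic cells pick up antigen from their neighbours, but transferred protein is invisible to genomic qPCR. They also engulf dying thymocytes, some of which will be transgenic. That DNA is degraded in lysosomes and should be minor beside each cell's own nucleus, certainly for a rough estimate. Thymocytes carried through the sort are another source, which the purity check already covers.

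Next comes the pellet. Thirty thousand diploid mouse cells contain about 180 ng of DNA, so even modest column recovery leaves thousands of genomes per reaction. Cells lost with the supernatant, or DNA left on the column, take Ova and the reference locus with them in proportion. Yield falls, but the ratio holds.

What could happen in the freezer? Nucleases are effectively inactive at −80°C, so pellets from early sort days should not differ meaningfully from later ones. Freezing ruptures membranes, but the released DNA stays in the tube that receives the lysis buffer. Any shearing from a single thaw leaves fragments far longer than a qPCR amplicon. The standards undergo the same treatment, and extracting everything together removes a source of variation between days.

Finally, the ratio has to become a cell fraction. Hemizygosity and an unknown number of transgene copies would matter if that conversion were theoretical. Here, mixtures of the same donors' cells build in both, along with differences in amplification efficiency. Stray Ova template or nonspecific amplification would appear in the negative controls.

Nothing else has to change. Freeze the sample and standard pellets and extract them together as proposed.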